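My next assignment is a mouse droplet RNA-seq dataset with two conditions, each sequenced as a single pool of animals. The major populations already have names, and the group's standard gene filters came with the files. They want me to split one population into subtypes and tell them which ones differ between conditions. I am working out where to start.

I'll start with the populations they didn't ask about, since a library quirk could masquerade as a subtype. Standard filters overlook Cmss1 and Cdk8, which can climb across an entire library. Within every major population, I'll compare libraries and look for shifts beyond twofold that share a direction throughout. Coherent programs stay. Unrelated hits leave my variable features before PCA, as do Cmss1, Cdk8, Gm42418 and Malat1, though their counts remain. Those names come from observation alone, so I'll also cluster with them and see what changes.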